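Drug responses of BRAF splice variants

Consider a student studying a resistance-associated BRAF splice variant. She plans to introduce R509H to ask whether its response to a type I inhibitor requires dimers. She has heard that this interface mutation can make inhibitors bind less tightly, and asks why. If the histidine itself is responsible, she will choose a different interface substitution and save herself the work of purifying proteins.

The cause is unknown. In purified BRAF kinase domain, R509H weakens binding of representative type I inhibitors roughly four- to sevenfold while sparing type II binding. Without an explanation, no other substitution can be presumed safe, and a diminished response could reflect less bound drug.

She should therefore keep R509H for now and purify both kinase domains. She should compare her inhibitor's binding by tracer displacement, correcting for each protein's tracer affinity, and measure cellular dimers across her doses. She should attribute a lost response to dimerization only if binding survives and drug-induced dimers disappear.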